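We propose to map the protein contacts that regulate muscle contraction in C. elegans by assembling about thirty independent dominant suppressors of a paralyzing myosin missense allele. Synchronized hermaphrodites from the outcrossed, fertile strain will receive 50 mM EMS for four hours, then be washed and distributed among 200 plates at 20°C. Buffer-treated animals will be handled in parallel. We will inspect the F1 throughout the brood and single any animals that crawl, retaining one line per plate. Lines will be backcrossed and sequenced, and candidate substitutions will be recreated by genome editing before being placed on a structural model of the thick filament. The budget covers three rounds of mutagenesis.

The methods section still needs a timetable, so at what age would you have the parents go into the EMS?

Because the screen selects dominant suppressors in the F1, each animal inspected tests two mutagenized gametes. But will those gametes carry finished mutations, or only damaged bases? An ethylated guanine has to mispair during replication before the sequence changes, and that may take several divisions. At the customary late L4 or young adult stage, many of the cells that will supply the brood have finished replicating. Their lesions could become mutations in only some lineages of the F1 embryo. Since this screen selects on muscle function, it risks collecting crawlers whose germlines lack the suppressor.

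The parents should therefore be exposed while most germline divisions still lie ahead. A mutation fixed then may appear in several siblings, but only one line is kept per plate, so it will not be counted twice.

I would schedule EMS for L2, about 20 hours after feeding synchronized L1s at 20°C for a strain growing normally. Check beforehand when this strain passes its first molt, and count a suppressor toward the thirty only once crawling reappears in the F2.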